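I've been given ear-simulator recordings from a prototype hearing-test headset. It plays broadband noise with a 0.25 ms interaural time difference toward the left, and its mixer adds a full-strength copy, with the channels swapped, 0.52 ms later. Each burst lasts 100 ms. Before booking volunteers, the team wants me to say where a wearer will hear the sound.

Even flat noise fluctuates deeply within cochlear bands, and in these mixtures the rises tend to carry the lead's timing. That plausibly explains why the overlap favors the lead despite neutral long-term phase.

So I shouldn't let the strong rightward level difference near 650 Hz decide. I'll subtract the ears' decibel spectra across the entire bandwidth. A consistent sign, expected if the delay equaled the 0.25 ms interaural difference, would mean the lagging side. At 0.52 ms the sign should alternate, giving little pull, so I'll predict left and confirm by listening.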